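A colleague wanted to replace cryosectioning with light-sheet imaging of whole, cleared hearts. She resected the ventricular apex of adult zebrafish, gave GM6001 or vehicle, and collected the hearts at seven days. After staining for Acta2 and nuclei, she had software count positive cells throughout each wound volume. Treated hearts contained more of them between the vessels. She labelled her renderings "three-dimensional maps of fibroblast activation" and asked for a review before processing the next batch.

The maps show where Acta2 is, but they cannot carry that label. After resection, zebrafish fibroblasts become more numerous and induce postnb and fn1a/b without detectably inducing acta2. The extra interstitial Acta2+ cells that appear under GM6001 lack a col1a2 fibroblast reporter. Her software could therefore miss the activated fibroblasts while assigning essentially the whole increase to the wrong cell type. Imaging more tissue corrects neither error.

The next batch should be handled as follows.

1. Above all, identify fibroblasts independently. Use col1a2 or tcf21 reporter fish, check that the label survives clearing, and co-stain for Acta2 and nuclei. Include an endothelial marker such as fli1a, since endocardium also transcribes col1a2 and endothelial cells vastly outnumber fibroblasts.
2. Collect uninjured hearts, plus vehicle and treated hearts at three and seven days.
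3. Verify Acta2 staining in vascular smooth muscle, then mask out vessel-associated cells.
4. Classify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. Work in optical slices, because projections can superimpose neighbouring cells.
5. Divide double-positive cells by all Acta2+ cells. This fibroblast share will probably be near zero, but her counts must decide. Confirm absent overlap with a second fibroblast marker or lineage tracing.
6. Assess activation from fibroblast abundance and from postnb and fn1a/b expression within fibroblasts, using sections from sibling fish if necessary.

For the existing renderings, she should write "more interstitial Acta2+ cells of undetermined identity", adding that such cells lack a fibroblast reporter in this model and do not demonstrate activation. Even "myofibroblast-like" implies too much, as would any claim that they contract or build the scar.

The co-staining evidence covers only one reporter, one nonspecific inhibitor and the first week, so she should retest overlap for later stages or cryoinjury. Fibroblasts may still contribute to scarring without Acta2.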